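Six hours after landing in a new dish, MC3T3-E1 bone precursor cells look healthy, yet they are splicing Xbp1 RNA, a sign of stress. No drug is needed. The signal accompanies spreading, possibly through membrane tension, and is gone by the next day. So a step that we consider mere preparation can contribute to the readout, on its own timetable.

Now let's take that to the microscope.

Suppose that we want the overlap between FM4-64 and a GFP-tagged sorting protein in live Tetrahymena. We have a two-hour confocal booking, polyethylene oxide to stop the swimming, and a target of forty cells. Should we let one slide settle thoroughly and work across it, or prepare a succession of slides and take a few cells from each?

The options differ in how long cells spend in strange surroundings, and living things adjust to their surroundings while we work. Mounting corresponds to replating. In place of splicing, some Tetrahymena develop apparent multivesicular phagosomes, possibly from stress. These collect dye and can pass for endosomes. We would predict falsely low overlap if they lack our protein, and possibly inflated overlap if they carry it or autofluoresce.

But notice that the timetable differs. Affected cells become more frequent under the coverslip, particularly in polyethylene oxide, so settling makes matters worse.

Take the succession of slides. Watch a pilot to learn when large, vesicle-filled bodies become common, and retire slides before that age. Even on fresh ones, hide GFP, inspect the dye through each cell's depth, and capture only cells with few or none.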